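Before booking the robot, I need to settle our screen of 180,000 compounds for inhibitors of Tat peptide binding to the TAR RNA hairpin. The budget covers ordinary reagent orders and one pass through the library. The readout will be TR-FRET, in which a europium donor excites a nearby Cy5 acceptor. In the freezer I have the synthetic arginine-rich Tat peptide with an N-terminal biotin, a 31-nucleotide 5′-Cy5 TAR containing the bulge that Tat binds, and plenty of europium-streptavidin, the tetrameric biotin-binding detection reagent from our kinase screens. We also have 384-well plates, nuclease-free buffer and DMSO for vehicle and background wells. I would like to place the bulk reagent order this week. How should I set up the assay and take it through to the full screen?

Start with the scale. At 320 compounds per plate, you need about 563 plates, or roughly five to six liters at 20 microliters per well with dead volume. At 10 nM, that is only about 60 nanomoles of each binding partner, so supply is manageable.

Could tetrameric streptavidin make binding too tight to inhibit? Each TAR has only one bulge, but it also has about thirty phosphates, and an arginine-rich peptide can bind those through charge alone. With up to four peptides on one streptavidin, several could hold the same hairpin at once. A compound could then clear the bulge while the RNA stayed beside the europium. You would see a bright signal and good statistics against background wells, yet miss the inhibitors you want. Sparse loading is an uncertain remedy, since the few crowded tetramers could capture much of the RNA.

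I can't be sure this will happen, but inhibitors missed in your only pass are unrecoverable, so I would hold the bulk order and plan without streptavidin. This week, buy small amounts of FLAG-tagged Tat peptide and europium anti-FLAG antibody, along with untagged Tat and a bulgeless Cy5 hairpin. Cross-titrate the tagged peptide and your short TAR in the tens of nanomolar, with a few nanomolar antibody.

An antibody still has two arms, so require that a modest excess of untagged Tat removes most of the signal and that the bulgeless RNA reads much closer to background. Accept a dimmer assay if it passes both. Once Z′ exceeds 0.5 between vehicle and competed wells, order in bulk, book the robot, screen, and confirm hits by dose response and gel shift.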